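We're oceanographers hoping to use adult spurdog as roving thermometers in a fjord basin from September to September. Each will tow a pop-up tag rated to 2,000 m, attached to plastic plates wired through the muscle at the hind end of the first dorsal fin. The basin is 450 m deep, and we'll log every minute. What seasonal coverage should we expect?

Pressure damage is the obvious concern, but your basin is far shallower than the rating. Think of the attachment, though, as a mooring set in soft ground. A load too weak to tear an anchor out at once may still shift it bit by bit until nothing holds it.

Your anchors are wires and your ground is thin muscle, with the load probably coming from the tag's drag. The timing can't be calculated from that, but limited field experience puts shedding at about six to seven months. Expect autumn and winter, with many records ending around March or April, and an annual mean that underrepresents summer.

To get the remaining months, seat the plates far enough forward for the front wire to run through the cartilaginous base of the first dorsal spine. The rear wire stays in muscle. Have your tagger establish the depth on a comparable carcass, then aim just where the spine starts, avoiding the hard spine and the backbone beneath.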